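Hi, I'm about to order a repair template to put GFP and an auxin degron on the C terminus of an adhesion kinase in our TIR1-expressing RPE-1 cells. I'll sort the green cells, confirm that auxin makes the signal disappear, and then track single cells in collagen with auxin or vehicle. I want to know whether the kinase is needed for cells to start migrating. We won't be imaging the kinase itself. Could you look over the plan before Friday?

Drop the GFP and fuse only a linker, a minimal degron and HA. A fluorescent fusion can weaken the kinase enough that vehicle-treated cells already migrate like a knockdown. Auxin would then remove the protein perfectly and change nothing. Enrich with a separately expressed drug marker, clone, genotype, and confirm depletion by HA immunoblot. Small tags can also do harm, so track the parent and tagged line in collagen, with and without auxin, in three biological replicates. Trust the comparison if the fraction migrating in vehicle matches the parent's and auxin leaves the parent unaffected.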